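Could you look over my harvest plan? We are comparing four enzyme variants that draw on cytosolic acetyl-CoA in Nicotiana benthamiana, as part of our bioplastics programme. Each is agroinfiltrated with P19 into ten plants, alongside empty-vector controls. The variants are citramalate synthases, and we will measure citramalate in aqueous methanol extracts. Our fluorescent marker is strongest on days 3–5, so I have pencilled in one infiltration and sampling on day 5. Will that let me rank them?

Yes, go ahead with day 5. Sampling near peak expression causes trouble with cytosolic poly-3-hydroxybutyrate, because that polymer accumulates so slowly that it may still be undetectable. That work calls for infiltrating again on day 5 and collecting on day 13. Your product is citramalate, a soluble acid made in one step, and it can be measured within five days. Infiltrate once at matched densities, freeze weighed samples and quantify against citramalate standards. Check that your reference variant clears the empty-vector background and the quantification limit, then compare amounts per gram.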